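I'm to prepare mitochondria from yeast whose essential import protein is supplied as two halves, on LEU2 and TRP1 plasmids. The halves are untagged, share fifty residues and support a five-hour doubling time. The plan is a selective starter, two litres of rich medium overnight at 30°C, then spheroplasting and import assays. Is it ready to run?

I'd be multiplying handicapped cells that have a way to shed their handicap. Any that do will outbreed the rest, however rare at first. It reminds me of yeast editing plasmids with two copies of one promoter: big colonies tend to be poorly edited, probably because recombination has rid them of the costly machinery.

My repeat is the overlap, which could rebuild the whole gene. Those cells would make import look too healthy.

So, not yet. Viability demands the function, and one repaired plasmid supplies it. Full-length protein can return in one unselected night, probably by that route. I'll omit leucine and tryptophan from every plate and culture, including the two litres, then immunoblot beside a full-length control and discard any preparation containing intact protein.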